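A bleached spot in a nucleus refills unusually quickly when fluorescent influenza polymerase carries a certain mutation that prevents binding to RNA caps. Cap binding seems to be the brake. Yet that mutant also loses contact with a host enzyme, which probably contributes, and another that keeps the contact moves normally. An unnoticed second defect lends false weight to the first.

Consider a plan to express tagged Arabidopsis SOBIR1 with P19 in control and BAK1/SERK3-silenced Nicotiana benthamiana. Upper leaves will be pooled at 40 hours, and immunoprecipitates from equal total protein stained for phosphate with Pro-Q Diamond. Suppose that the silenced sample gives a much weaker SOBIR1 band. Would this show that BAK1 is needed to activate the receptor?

This inference also trusts an intervention to be selective, and would charge any side effect to the intended target. Activation stands where cap binding stood, and receptor accumulation is the unchecked second property. Fewer molecules would give a weaker band even if each were fully phosphorylated.

Silencing BAK1 does lower SOBIR1 abundance, the reverse of what inactivating SOBIR1's kinase does, so the conclusion would be premature. Restain with Sypro Ruby, and divide phosphate signal by receptor protein. Then test untagged dominant-negative BAK1 D416N and C408Y against wild-type BAK1 in unsilenced plants. A lower ratio and less cell death, at comparable receptor levels, would support a role in activation.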